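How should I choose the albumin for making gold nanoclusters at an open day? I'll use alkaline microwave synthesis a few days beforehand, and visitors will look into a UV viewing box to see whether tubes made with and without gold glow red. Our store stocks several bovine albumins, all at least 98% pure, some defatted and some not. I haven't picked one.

**Best answer**

Choosing among products with one name can matter, because their minor components differ and can shift a result. In this synthesis, bound fatty acids modestly raise quantum yield. People chasing brightness therefore choose pure, non-defatted albumin, or gain about a quarter by giving defatted albumin six palmitic acids per molecule, before or just after synthesis.

That matters only when the answer depends on how bright the tube is. Your visitors are judging whether it glows red at all, and both grades visibly do.

Take whichever bottle is handiest. Mix 1 mL each of 40 mg/mL albumin and 10 mM chloroauric acid for 90 seconds, add 0.2 mL of 1 M NaOH, and stir for 90 more. Microwave at 150 W for 10 seconds, rest for 20 minutes and refrigerate.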